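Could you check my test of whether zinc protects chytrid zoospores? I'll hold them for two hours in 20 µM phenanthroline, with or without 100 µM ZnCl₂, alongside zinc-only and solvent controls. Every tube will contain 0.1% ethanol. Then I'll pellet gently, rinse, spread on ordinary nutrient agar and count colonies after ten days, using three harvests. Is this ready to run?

The usual objection is solvent toxicity, but ethanol is matched throughout, so it can't explain a difference between tubes.

What made me pause is that you infer survival from growth. That misleads when something stops survivors from producing the signal. Zoospores left in phenanthroline can be kept alive by metal and still fail to develop, so they score as dead. Such experiments need a second measurement after about four days in plain medium.

For that error to arise, though, the chelator has to be present during the growth being scored. Yours leaves with the rinse, and the spores then have ten days without it. Your colonies already measure the ability to recover.

Keep the readout as written, but first check that chelator alone lowers colony counts, and lengthen the exposure if it doesn't, since two hours at 20 µM may be fully reversible. Handle all tubes alike, and compare colony counts from the combined treatment with those from chelator alone within each harvest.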